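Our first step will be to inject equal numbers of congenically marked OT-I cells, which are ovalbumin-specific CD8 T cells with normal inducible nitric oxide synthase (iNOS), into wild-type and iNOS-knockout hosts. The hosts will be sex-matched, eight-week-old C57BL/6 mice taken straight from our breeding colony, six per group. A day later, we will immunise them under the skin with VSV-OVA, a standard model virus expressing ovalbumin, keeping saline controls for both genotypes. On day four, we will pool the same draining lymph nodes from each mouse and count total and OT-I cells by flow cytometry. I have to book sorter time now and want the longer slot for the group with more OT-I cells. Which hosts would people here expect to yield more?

The iNOS in your OT-I cells won't erase the difference between hosts, because most of the nitric oxide they meet in a lymph node comes from the cells around them. Newly activated CD8 cells release interferon gamma, which induces iNOS in fibroblastic reticular cells and myeloid cells, and the resulting nitric oxide restrains nearby T cell division. Your knockouts lack that brake. With OT-I cells dividing several times a day, even one extra division by day four would double the yield.

Nitric oxide can also inhibit VSV, so the knockouts might carry somewhat more virus. However, early control after injection under the skin rests mainly on type I interferon and the macrophages lining the node's sinus, and both genotypes have those. Illness severe enough to depress the response is therefore unlikely, and a little extra antigen would tend to favour the knockouts anyway.

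Cells could also go missing before you count them. Rejection should be negligible over five days in sex-matched C57BL/6 hosts, and your saline groups will reveal any difference in engraftment. Some effectors will be leaving the nodes by day four, but that happens in both groups, and to reverse the order the knockouts would have to export their entire surplus and more. The main contraction comes later. Finally, a larger node could dilute the OT-I percentage with host cells, but you are pooling the same nodes and counting total cells too, so you will have absolute numbers. Extra host cells would only add to the time those samples need on the machine.

I would expect the immunised iNOS-knockout hosts to yield more OT-I cells, with the saline controls low and similar in both genotypes. I am fairly confident of the direction and less so of the size, and individual mice may overlap with six per group. None of these complications looks strong enough to overturn that forecast, so go ahead as planned and book the longer slot for the knockouts.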